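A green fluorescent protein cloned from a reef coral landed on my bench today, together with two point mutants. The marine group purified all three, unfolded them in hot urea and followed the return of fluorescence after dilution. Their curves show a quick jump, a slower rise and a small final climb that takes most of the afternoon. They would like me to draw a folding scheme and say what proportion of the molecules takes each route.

Drawing three folding routes could invent one and shrink the shares of the real two. The final climb may come from immature protein forming its chromophore after folding, which typically accounts for a tenth to a fifth of GFP recovery.

I need each protein's own maturation rate. I'll repeat the unfolding with 5 mM dithionite, dilute into the same aerated buffer without it, and fit one exponential over about five half-times. Then I'll fit the original curves, corrected for bleaching, with three rising exponentials and all rates free.

If the slowest rate matches reoxidation within error, it gets its own branch through a folded, dark state. With amplitudes numbered from fastest to slowest, the folding routes then carry A1/(A1 + A2) and A2/(A1 + A2). Otherwise I'll investigate trapping or aggregation.

The evidence comes from closely related GFP variants, so I can't assume it holds for coral. I'd be more convinced if the mutants mature at different speeds and their tails follow suit, or if excluding oxygen removes the climb.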